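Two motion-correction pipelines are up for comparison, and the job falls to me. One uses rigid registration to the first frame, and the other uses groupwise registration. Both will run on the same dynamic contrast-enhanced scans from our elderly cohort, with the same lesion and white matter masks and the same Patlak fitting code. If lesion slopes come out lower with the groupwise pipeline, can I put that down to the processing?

The essential step is to pair each slope with its counterpart from the same scan and mask, then subtract. Everything biological is shared within that pair.

I would have to think harder if I were comparing lesions with other tissue to judge their barrier. Slopes include vessel surface, which can differ between regions, and adjusting for plasma volume doesn't isolate permeability. In older brains, slope and plasma volume often rise together, though labs report different patterns, so for that question I'd check the directions in our cohort.

Here, however, both pipelines see identical vessels during a single injection. Neither surface nor permeability can change between my two numbers. Any change in fitted plasma volume would itself be a product of processing, so I have no reason to adjust it away.

For each region, I'll compute groupwise minus rigid for every participant, plot the differences against the pair averages, and give the mean difference with its confidence interval. I'll use the unadjusted slopes and attribute the shift to the choice of pipeline.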